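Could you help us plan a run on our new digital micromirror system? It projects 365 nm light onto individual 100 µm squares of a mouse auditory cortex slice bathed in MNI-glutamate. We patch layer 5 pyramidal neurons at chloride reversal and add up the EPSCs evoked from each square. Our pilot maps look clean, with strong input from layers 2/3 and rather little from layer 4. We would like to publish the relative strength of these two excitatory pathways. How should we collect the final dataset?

The most valuable change is to silence parvalbumin (PV) interneurons during each flash. A projected square, just like a scanned laser spot, releases glutamate onto every cell type within it. PV cells fire first and seem to stop some excitatory neighbors from reaching threshold. Your holding potential cannot bring back spikes that never happened. The loss varies by layer, so it could distort the very ratio you want. Blocking GABA-A receptors instead would invite epileptiform activity.

1. Inject Cre-dependent eNpHR3.0 virus into PV-Cre mice 2–4 weeks ahead. Expression extends only 0.5–1 mm, so inspect the whole projected field.
2. Work at room temperature in ACSF with 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Use cesium gluconate and hold near −60 mV.
3. Calibrate a brief UV pulse that fires excitatory cells, since laser settings will not transfer directly. Present squares pseudorandomly, 5 seconds apart.
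4. Bring in full-field 593 nm light through a dichroic that reflects yellow and transmits UV. Turn it on 7 ms before each flash and off 60 ms afterward. Raise its intensity until labeled PV cells, recorded cell-attached, no longer spike to uncaging.
5. Map every neuron both with and without yellow light.
6. Add the amplitudes of EPSCs starting at 3–25 ms, which excludes direct responses. Subtract spontaneous rate × mean amplitude × 0.022 s. Recheck this window if your pulses are longer than a millisecond.
7. Calculate your pathway ratio from the silenced maps, and give each layer's silenced-to-control ratio too.

Near −5 mV, yellow light should shrink IPSCs starting at 2–10 ms while mostly sparing later ones. A prolonged rise in EPSC rate would warn of polysynaptic recruitment.

The supporting evidence is limited and the mechanism is inferred, so let your paired maps establish the effect in auditory cortex. Treat the results as lower bounds, because some inhibition survives and some axons are cut.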